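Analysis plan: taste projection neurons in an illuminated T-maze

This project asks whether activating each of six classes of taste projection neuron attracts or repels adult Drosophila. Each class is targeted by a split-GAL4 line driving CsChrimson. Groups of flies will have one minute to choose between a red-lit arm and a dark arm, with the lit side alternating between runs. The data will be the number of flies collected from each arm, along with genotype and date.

The reference for every line will be empty split-GAL4 crossed to the same CsChrimson stock. We will not test against zero, because such controls can show a repeatable attraction to red light that survives side alternation. An evenly divided line could therefore be aversive. Empty conventional GAL4 is unsuitable because it can lack this attraction. Support for the offset is limited and comes from quadrant arenas, so we will estimate it in our maze.

Controls will carry both enhancerless hemidrivers at matching sites, share the lines' rearing, retinal and light settings, and be interleaved in every session.

Each independent group will yield PI = (lit-arm count − dark-arm count) / total. The primary outcome will be mean line PI minus mean control PI, with standard error √(s₁²/n₁ + s₂²/n₂), where s denotes standard deviation and n counts groups. We will apply Welch tests with Holm correction.

Significant negative and positive differences will indicate relative avoidance and approach, respectively. Neutrality will require the difference's confidence interval to lie within our chosen margin of ±0.1. Other outcomes will be reported as inconclusive.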